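# Label the whole leaf before peeling to find where a metabolite is made

Lower leaf epidermis peeled from narrow-leafed lupin loses nearly all its alkaloids within six hours in B5 medium with 2% sucrose and labeled lysine. Feeding a precursor to isolated peels could therefore make a productive tissue look inactive. Cell death, metabolism and export are possible explanations, as is passive washout from healthy cells, but none is established.

To avoid incubating peels, label first and dissect afterward. This works for the alkaloid lupanine, although it isn't established that it outperforms peel feeding.

1. Detach leaves from plants four to six weeks old. Feed 5 mM ¹³C₆,¹⁵N₂-L-lysine in water continuously through the petiole, giving control leaves unlabeled lysine.
2. Harvest replicate leaves at 0, 6, 10, 18 and 24 hours. Peel the lower epidermis and immediately freeze the peel and remainder separately. The upper epidermis resists peeling and stays in the remainder.
3. Measure labeled lysine and both labeled and unlabeled lupanine by LC-MS. Expect the peel to lead in labeled lupanine and percent labeling from about 10 hours. Compare labeled lysine between fractions to judge whether precursor supply explains the lead.
4. Because feeding alone cannot exclude rapid import, confirm the source by quantitative PCR of biosynthetic genes in freshly frozen fractions and by mass spectrometry imaging at 6 and 10 hours.

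If you prefer peel feeding or use another system, check retention first. Freeze half of each peel immediately and incubate half using your planned labeling medium, volume and duration. Measure unlabeled product in both halves, spent medium and a medium blank, relative to starting tissue mass. This reveals loss without settling its cause. If peels are depleted, label whole leaves. If the medium holds product, include it in any peel assay. If content is stable, feed peels, but a negative cannot exclude synthesis in attached epidermis.

Both the loss and the whole-leaf method are known from one high-alkaloid cultivar. Loss in other media or species isn't established, and isolated petiole epidermis of *Lupinus polyphyllus* readily takes up lupanine, so it may not be universal. Alkaloids downstream of lupanine label only faintly within 24 hours, so this schedule may not locate their synthesis.

Peeling first remains appropriate for measuring gene expression or existing alkaloids if you freeze the tissue immediately. An isolated, mesophyll-free peel that yields labeled product also shows that it can make that product without its neighbors, even if some is lost. Accept such a positive result, but if a peel yields nothing, label the whole leaf before ruling out the epidermis.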